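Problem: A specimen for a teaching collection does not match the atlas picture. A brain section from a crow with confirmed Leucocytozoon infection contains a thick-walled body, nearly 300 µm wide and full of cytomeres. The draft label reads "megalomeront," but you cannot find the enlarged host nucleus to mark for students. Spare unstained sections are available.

Possible cause: Small meronts crowded inside a vessel can produce the same appearance.

Action: Immunostain a neighboring section for alpha-smooth muscle actin, confirming that normal vessels label. Check the body for a labeled wall, lining cells, branches and erythrocytes inside an intact boundary. No single finding suffices. When actin and anatomy agree, relabel it "intravascular meront cluster." Keep "megalomeront" only if further levels show one host cell with its enlarged nucleus. Otherwise, leave it unstaged. These criteria are little tested, so confirm the features at several levels.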